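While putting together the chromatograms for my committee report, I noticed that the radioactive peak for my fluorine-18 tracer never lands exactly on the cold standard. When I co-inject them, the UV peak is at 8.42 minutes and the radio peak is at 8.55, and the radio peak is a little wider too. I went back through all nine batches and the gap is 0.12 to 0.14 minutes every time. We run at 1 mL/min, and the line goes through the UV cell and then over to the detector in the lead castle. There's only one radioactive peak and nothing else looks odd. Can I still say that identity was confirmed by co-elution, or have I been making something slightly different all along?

Yes, you can say identity was confirmed by co-elution. The sample reaches the UV cell first, and 0.13 minutes at 1 mL/min corresponds to 130 µL, an ordinary volume for the line to a shielded detector. The radio peak is wider because that detector views a larger volume and usually smooths its signal. The same gap across nine batches is just what fixed plumbing produces.

To document it for the committee:

1. Measure the delay independently if you can. Inject a sample in which one compound gives both signals, such as an established tracer with carrier added. You can also estimate it from the tubing, which holds about 50 µL per meter at 0.25 mm bore or 200 µL at 0.5 mm.
2. Show both traces on the same time axis, and say in the caption whether you corrected the offset.
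3. Record the expected delay in your QC method, and recheck it whenever the tubing or flow rate changes.

For the report, you could write: "Identity was confirmed by co-elution with the nonradioactive reference standard (UV, 8.42 min; radioactivity, 8.55 min). The offset of 0.12 to 0.14 min across nine batches is consistent with the transit time between the serially connected detectors."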